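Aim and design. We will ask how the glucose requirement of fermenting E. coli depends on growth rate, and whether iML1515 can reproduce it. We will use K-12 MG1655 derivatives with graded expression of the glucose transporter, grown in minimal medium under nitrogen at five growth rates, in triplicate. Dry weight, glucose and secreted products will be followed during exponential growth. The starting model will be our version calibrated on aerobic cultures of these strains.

**Rationale.** We will not assume that aerobic ATP maintenance applies once oxygen is removed. In NCM3722 derivatives analysed with iML1515, the fitted total increases with growth rate to roughly 70 mmol/gDW/h aerobically, while the anaerobic total is about 20 and nearly constant. Too high a value would overstate the glucose requirement. Our strain background is different, and results are mixed across laboratories, so a direct check will decide whether we refit.

**Rates.** For each culture we will calculate growth rate μ, specific glucose uptake and specific succinate secretion, with errors estimated from the replicates.

**Initial check.** We will analyse the fastest anaerobic condition first, since any gap should be greatest there. With oxygen uptake closed, μ and succinate fixed at their measured values, and maintenance unchanged, we will minimise glucose uptake. If this agrees with measured uptake within error, we will retain the aerobic parameters for that condition and check the slower ones in the same way.

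**Refitting.** If the prediction fails, we will express maintenance as M = GAM × μ + NGAM, where GAM is the growth-associated term and NGAM the non-growth-associated term. Under the same constraints, we will choose the pair that minimises

Σ (minimum model glucose uptake − measured glucose uptake)²

over all five conditions. The search will start at GAM near zero and NGAM near 20 mmol/gDW/h. Both will vary independently, because a single multiplier cannot alter the shape of the aerobic line.

**Interpretation.** M will be reported as a model residual, and we will not present it as measured ATP consumption. We will not attribute any gap to respiratory inefficiency or futile cycling, since both explanations are unproven and the refit depends on neither.

**Decision.** Final glucose requirements will be calculated with the aerobic parameters if they pass these checks, and with the anaerobic fit otherwise.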